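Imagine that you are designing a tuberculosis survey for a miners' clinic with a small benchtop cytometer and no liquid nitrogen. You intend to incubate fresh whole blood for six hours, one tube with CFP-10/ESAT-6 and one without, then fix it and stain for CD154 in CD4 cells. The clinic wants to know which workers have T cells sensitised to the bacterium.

Most of you would subtract one tube from the other and call anything left over a response. After all, antigen switches CD154 on. But consider what happens in thawed PBMC from South African adolescents, stained intracellularly after 18 hours. More than half have CD154 left over while their interferon-gamma release assay, or IGRA, still reads negative. When they become positive, there's no significant step up. IFN-γ, TNF and IL-2 behave as you would hope, with next to nothing before and a significant rise after.

Is that CD154 background, or is it real cells making little cytokine? The question is open. It is also unproven whether six-hour blood from adults behaves alike, and different labs get different answers. So here is where you start.

First, and above all, make room for those three cytokines beside CD154. A CD4 cell counts if it makes any one of them.

Second, take the positive and total counts from each worker's two tubes to MIMOSA, a Bayesian mixture model. Ask for a false discovery rate of one percent or less, and also for a frequency at least three times the control tube's. In the adolescent assay, you lose about a third of fresh converters and a tenth of persistent positives that way, so warn the clinic that some workers will be missed.

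Third, resist swapping the peptides for bacterial lysate. BCG and environmental mycobacteria share its antigens, and with lysate most of those vaccinated adolescents clear both hurdles before converting.

Fourth, recruit IGRA-negative and IGRA-positive miners and run your exact protocol. Score CD154 and the cytokines by bare subtraction, then by the two hurdles. If CD154 sorts the groups, you may use it, scored that way.

Until it does, put CD154-only responses in their own column, say that their specificity awaits confirmation, and give the clinic the cytokine calls.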